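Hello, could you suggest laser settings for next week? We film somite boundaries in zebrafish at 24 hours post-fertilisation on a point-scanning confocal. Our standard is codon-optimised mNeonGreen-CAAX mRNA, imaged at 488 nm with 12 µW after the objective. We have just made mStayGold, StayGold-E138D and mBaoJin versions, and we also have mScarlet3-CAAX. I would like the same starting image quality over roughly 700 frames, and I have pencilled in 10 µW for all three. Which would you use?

I would choose mStayGold at 12 µW. It matches mNeonGreen's brightness in this preparation and lasts longer. Start E138D at 24 µW, as it is about half as bright, and expect mBaoJin to need more than 12 µW. Your 10 µW looks cautious beside purified-protein values, yet it is less than half of what E138D probably requires.

My numbers reflect one instrument, so spend a session confirming them.

First, inject one-cell embryos with about 40 pg of each of the four green mRNAs separately, always adding 40 pg of mScarlet3-CAAX to correct for injection volume. Next day, take three fields from about 20 embryos per group at identical settings.

Then subtract laser-off backgrounds, calculate each embryo's average green/red, and compare groups using Kruskal–Wallis and Dunn's tests. Divide each group mean by mNeonGreen's to get B, taking B = 1 if they are indistinguishable. Use 12 µW/B, staying below saturation, and inspect the raw images.

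Lastly, run triplicate movies at matched starting signal and constant scan area. Even E138D at doubled power should outlast mNeonGreen, although the bleaching evidence is thinner.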